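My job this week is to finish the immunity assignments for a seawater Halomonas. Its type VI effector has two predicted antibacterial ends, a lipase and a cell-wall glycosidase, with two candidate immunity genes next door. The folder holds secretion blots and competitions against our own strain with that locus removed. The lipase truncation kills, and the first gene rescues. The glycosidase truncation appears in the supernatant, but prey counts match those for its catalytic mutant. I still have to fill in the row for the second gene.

I should repeat the mapping in a susceptible second species before filling that row. Halomonas might tolerate a working glycosidase without immunity, which neither blots nor catalytic mutants would reveal. How often that happens is unknown. I'll check that periplasmic expression harms laboratory E. coli, then remove the attacker's other antibacterial effectors so that they cannot mask the result, confirming that Hcp secretion survives. Each truncation will face both species carrying neither, either, or both genes. If the glycosidase kills E. coli and only the second gene protects, I have my missing pair.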